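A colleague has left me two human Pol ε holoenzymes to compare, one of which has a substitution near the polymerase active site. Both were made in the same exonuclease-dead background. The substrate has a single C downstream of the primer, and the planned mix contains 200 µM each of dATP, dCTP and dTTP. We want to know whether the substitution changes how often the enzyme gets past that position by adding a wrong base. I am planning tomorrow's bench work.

Template C causes trouble when the aim is to detect lost proofreading. Without dGTP, and with the other nucleotides this high, wild-type human Pol ε tends to insert A and bypasses about as much as an exonuclease-dead enzyme. That question calls for template A, G or T. However, neither of my proteins has a working exonuclease, so there is no proofreading difference to conceal. The planned substrate addresses our question, and I can use it as it is.

I will start by balancing the two preparations for synthesis with a complete dNTP mix, since equal protein need not mean equal activity. Next I will assemble the test reactions with the three listed nucleotides at 200 µM each and several hundred primer-templates per enzyme. The spare DNA makes a second attempt on a stalled strand unlikely.

The reactions will run at 37 °C, with aliquots stopped at minutes one through four. After separating the strands on a denaturing gel, I will divide the full-length signal by the sum of the full-length and stalled signals and multiply by 100. The starting primer band does not enter that calculation.

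Before taking a mean of the four values, I need to see growing amounts of product, a good reserve of primer and a stable percentage. If the percentage climbs, enzymes are probably rebinding, and I will cut the enzyme amount or the incubation time.

I will then compare the means across independent reactions. A higher value for the substituted enzyme means that it more often misinserts and extends at this site, and a lower value means the reverse. Laboratories do not all agree about behaviour at C, so I will check in the first run that the parent gives measurable stalled and full-length bands. My conclusion will cover this site under these conditions, without any claim about mutation rates in cells.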